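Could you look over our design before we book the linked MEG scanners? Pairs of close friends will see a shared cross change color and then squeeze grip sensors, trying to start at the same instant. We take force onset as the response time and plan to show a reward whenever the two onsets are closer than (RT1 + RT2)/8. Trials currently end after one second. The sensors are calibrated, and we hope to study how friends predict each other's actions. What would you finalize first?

Narrow the reward margin smoothly for fast squeezes, and tell participants that responding quickly makes the task harder. Under your current rule, friends can win most trials simply by squeezing as soon as possible, because speeded reactions cluster together. Your short deadline encourages exactly that.

1. Express each force onset as an RT in seconds from the color change.

2. If RT is below 1.6 s, calculate A = (exp(RT) − 1)/2.5. Otherwise, use A = RT. The two pieces almost join, so nobody should feel a cutoff.

3. Reward trials where |RT1 − RT2| < (A1 + A2)/8. For two squeezes near 0.5 s, the margin drops from 125 to about 65 ms. Leave the left side in raw time, or you will undo the penalty.

4. Give 5 s for planning before each trial and extend the timeout to 6 s. Penalize premature and absent squeezes.

5. Say: "Squeeze at the same moment as your friend. Before each round, consider how quickly you will respond. Fast responses make this harder." Disclose neither the formula nor the breakpoint.

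6. Pilot it, since support is thin and other groups have had mixed results. Ask some pairs to race and others to coordinate. Expect racers to keep some wins, perhaps approaching half of trials. If they match the coordinators, tighten the fast end further without introducing a noticeable jump.

7. Examine RT distributions and raw gaps alongside rewards, because slow pairs get generous margins. Rescore people who never played together, and confirm that real friends beat them. Look at runs separately, as performance may change over time.

8. If you analyze interbrain coherence, subtract that of the artificial pairs to reduce shared task effects. Longer trials shift the task frequency, so select the band from the spectrum averaged across all conditions. The penalty has not been shown to raise coherence.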